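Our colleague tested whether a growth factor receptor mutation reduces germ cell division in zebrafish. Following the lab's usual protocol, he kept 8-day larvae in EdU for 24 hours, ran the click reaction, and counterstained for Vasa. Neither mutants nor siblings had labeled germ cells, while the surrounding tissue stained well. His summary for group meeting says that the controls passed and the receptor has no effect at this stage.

Paired zeros like these can arise when EdU from the bath labels somatic DNA but fails to mark germ cells that are actively multiplying. A healthy germline and an impaired one then look identical, and the surrounding tissue gives false reassurance. His experiment therefore leaves the receptor's role open.

He should repeat the comparison with an antibody to phospho-histone H3, which does not depend on incorporation. Day 10 is a useful age, when something like half of normal germ cells may stain. Getting that many relies on developing the signal with an HRP secondary and fluorescent tyramide, and on accepting staining across the whole nucleus instead of demanding a mitotic figure.

With staining conditions held constant and stages closely matched, he should image entire gonads, divide double-positive cells by all Vasa-positive cells, and multiply by 100. That index ranks the genotypes but cannot be set beside his somatic EdU percentages.

Experience elsewhere is mixed, so he should also track germ cell numbers on alternate days from 8 to 14. Cleaved caspase 3 staining will help show whether death contributes to any gap.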